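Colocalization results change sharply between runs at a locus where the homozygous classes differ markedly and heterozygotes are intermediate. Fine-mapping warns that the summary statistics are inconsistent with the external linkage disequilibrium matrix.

The likeliest cause is that the external LD matrix doesn't describe your association sample, which can make fine-mapping invent signals that shift between runs. Intermediate heterozygotes are what an additive model expects, though a strong effect magnifies small LD errors.

Recompute signed correlations from the individuals and dosages used in each association analysis, then rerun. If the warning disappears and results settle, you have your answer. Without those genotypes, work through these causes:

- Alleles or variant order may disagree. Match the genome build, ordering and counted allele, and confirm that you supplied r rather than r². In susieR, kriging_rss flags suspect variants, and a few sign-reversed outliers suggest flips.
- The reference may be too small or from a different population. Widespread scatter in that diagnostic points this way, so find a closer panel or request LD from the study's authors.
- Variants may have been tested in different samples or poorly imputed. Keep those with similar sample sizes and imputation quality above about 0.8.

Hold the window, variant list, priors and seed fixed while comparing runs, and check convergence.

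If you can't get suitable LD, use coloc.abf, which needs no matrix. State its assumption of one causal variant per trait, show sensitivity to p12 from 1e-6 to 1e-5, and treat any secondary signals as unresolved.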